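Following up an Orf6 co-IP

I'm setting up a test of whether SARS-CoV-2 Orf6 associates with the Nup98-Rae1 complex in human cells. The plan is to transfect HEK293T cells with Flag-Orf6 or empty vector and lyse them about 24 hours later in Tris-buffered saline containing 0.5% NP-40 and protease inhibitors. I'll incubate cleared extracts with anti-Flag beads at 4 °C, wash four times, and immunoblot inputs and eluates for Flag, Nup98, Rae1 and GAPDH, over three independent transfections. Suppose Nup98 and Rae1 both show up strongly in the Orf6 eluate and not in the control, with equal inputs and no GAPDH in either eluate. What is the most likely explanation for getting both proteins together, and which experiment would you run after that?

The empty-vector control argues against binding to the beads, equal inputs exclude a difference in abundance, and the absence of GAPDH argues against general lysate carryover. The association therefore looks specific to Orf6.

Recovering both proteins is expected because Rae1 binds tightly to the GLEBS motif of Nup98, and that pair readily survives 0.5% NP-40. Orf6 needs only one binding site on the complex to bring down both, so the two bands don't imply two separate interactions.

Since Nup98-Rae1 binds RNA, could RNA be the bridge? Orf6 would have to hold RNA firmly enough to retain plenty of complex through four washes. It is a 61-residue membrane-associated protein with no recognised RNA-binding domain, and its exposed tail is acidic, which makes that unlikely. That tail, with a methionine flanked by acidic residues, is instead suited to the basic RNA-binding surface of Rae1, where it would compete with RNA. I wouldn't make RNA bridging the focus of the follow-up.

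What a co-IP leaves open is whether the contact is direct and which part of Orf6 makes it. Purified components can answer both questions, and a synthetic tail peptide avoids having to handle the hydrophobic full-length protein.

The most likely explanation is that Orf6 binds the preformed Nup98-Rae1 complex through its C-terminal tail, mainly contacting Rae1, with Nup98 recovered as Rae1's partner. Next, I would measure binding of an Orf6 C-terminal peptide to purified Rae1–Nup98 GLEBS complex by isothermal titration calorimetry, alongside an M58R peptide as the loss-of-binding control. Saturable, roughly one-to-one binding that disappears with the mutation would establish a direct interaction dependent on that methionine.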